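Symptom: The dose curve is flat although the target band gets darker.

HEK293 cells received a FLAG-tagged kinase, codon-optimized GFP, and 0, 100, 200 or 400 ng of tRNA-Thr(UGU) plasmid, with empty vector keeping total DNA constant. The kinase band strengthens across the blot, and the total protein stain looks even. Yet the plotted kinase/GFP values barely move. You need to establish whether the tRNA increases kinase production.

Likely cause: GFP is rising too. In these cells, this scarce tRNA boosts optimized GFP even though the reporter has almost no ACA codons. Equal gains disappear in a ratio, and a codon count cannot rule them out.

Fix: Requantify against the stain. With kinase signal K and total lane protein P, the fold change at dose d is [K(d)/P(d)] / [K(0)/P(0)]. Work out GFP's response the same way and present it alongside, averaging separate transfections. To confirm the cause, repeat the dose series with the kinase plasmid left out and see whether GFP climbs.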